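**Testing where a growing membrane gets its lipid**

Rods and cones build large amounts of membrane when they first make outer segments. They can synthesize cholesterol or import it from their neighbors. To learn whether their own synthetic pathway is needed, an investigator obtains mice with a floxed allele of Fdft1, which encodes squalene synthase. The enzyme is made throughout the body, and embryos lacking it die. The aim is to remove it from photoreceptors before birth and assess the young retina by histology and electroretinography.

Use BAC-Crx-Cre, the line made with a 219-kb bacterial artificial chromosome. The similarly named 12-kb promoter Crx-Cre also recombines in parts of the brain and in the retinal pigment epithelium (RPE), which itself handles retinal lipids. Removing an essential gene with that line can produce whorls in the outer nuclear layer, stunting, misaligned teeth, and early death. The BAC line can leave layering and growth intact while still revealing a failure to build outer segments. Electroretinograms may be severely reduced with either, and so give no warning.

Confirm the construct with the supplier, then use a tdTomato reporter cross to verify labeled photoreceptors and unlabeled RPE. Note any bipolar cell labeling. Breed Cre-positive flox/+ mice to flox/flox mates, and demonstrate enzyme loss on stained sections. Examine layering and ultrastructure at postnatal day 9, record light responses near day 15, and section again near day 17.

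Support for this choice comes from a single gene pair, and it matters less when other tissues tolerate the loss. Weigh the pups, inspect their teeth, and follow up any abnormality by looking for deletion elsewhere.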